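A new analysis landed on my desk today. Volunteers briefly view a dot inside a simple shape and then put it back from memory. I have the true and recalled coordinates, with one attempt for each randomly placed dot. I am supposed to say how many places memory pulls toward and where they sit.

Fitting four prototypes could undercount those places as well as mislocate them, and putting the four at corners still assumes four. I should estimate the full density by handing each response to a fresh person as their target, letting weak biases accumulate. About 500 randomly started chains, run for 20 steps or until the distribution settles, should do. After Gaussian smoothing at 0.025 of image size, I expect concentrations of varying strength near edges and vertices. I'll vary that width and state the viewing time, since any count depends on both.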